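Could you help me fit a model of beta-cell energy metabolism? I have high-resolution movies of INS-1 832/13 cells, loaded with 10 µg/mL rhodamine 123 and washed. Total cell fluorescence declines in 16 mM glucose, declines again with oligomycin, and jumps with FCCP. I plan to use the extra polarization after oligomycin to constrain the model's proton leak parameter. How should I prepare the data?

First establish that the extra polarization exists. Oligomycin can reduce the mitochondrial light that quenching supposedly holds steady, so you could be fitting leak to an optical effect.

Maximum-project the spatially high-pass-filtered movie and select nuclear regions untouched by mitochondria. From unfiltered frames, calculate (nuclear intensity − background)/(baseline nuclear intensity − background), verifying an FCCP rise. Follow mitochondria separately in the filtered frames.

If mitochondria darken while nuclei hold level, remove that whole-cell decline from your fitting targets. A nuclear decline supports polarization, but obtaining millivolts for your model requires a calibrated, nonquenching TMRM experiment.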